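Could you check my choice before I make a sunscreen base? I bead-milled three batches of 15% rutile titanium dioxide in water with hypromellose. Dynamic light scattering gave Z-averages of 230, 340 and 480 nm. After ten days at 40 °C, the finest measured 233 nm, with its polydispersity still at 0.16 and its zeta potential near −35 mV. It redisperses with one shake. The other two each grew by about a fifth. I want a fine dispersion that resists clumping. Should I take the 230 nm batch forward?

Yes, take it forward. Readings like these can mislead when a crystalline solid dissolves appreciably in its vehicle. The finest particles then feed sparse, micron-sized needles that light scattering misses, so microscopy has to precede any ranking.

Your solid is rutile, which is practically insoluble in water, so that route is closed at 40 °C. Your concerns are aggregation and caking, and size, zeta potential and redispersion address those directly. The finest batch held its size best and shakes up easily. Make the sunscreen base with it and continue your usual stability testing.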